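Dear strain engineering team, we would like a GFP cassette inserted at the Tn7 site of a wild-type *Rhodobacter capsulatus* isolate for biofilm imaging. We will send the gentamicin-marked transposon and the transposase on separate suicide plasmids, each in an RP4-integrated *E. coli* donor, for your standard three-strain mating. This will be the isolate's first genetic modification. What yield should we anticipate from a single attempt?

We can't quote one yet, because you would be taking an established technique into a host where its rate is unmeasured. Such rates depend on the recipient as well as the tools, and trouble in a close relative is grounds for a pilot.

The relative in this case is *R. sphaeroides*, whose wild type can give no colonies from this mating even though both donors carry RP4. We only suspect that your isolate will behave similarly. If it does, a single attempt could get it written off as unsuitable for Tn7.

In *R. sphaeroides*, adding a separate conjugal helper strain recovers integrants, though the reason is unknown. We propose running your mating with and without a DAP-requiring pEVS104 helper, added in the same amount as the transposon donor. We will plate all the material, count viable recipients, and check junctions by PCR. The frequencies should show whether the helper matters, and if three strains give enough clones, nothing more is needed.

If both versions are poor, we will try expressing tnsABCD in your isolate beforehand from a replicating pBBR1 plasmid, then curing it by growth without selection. That substantially improves recovery in *R. sphaeroides* but would be a trial here, so please allow for an extra round of construction.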